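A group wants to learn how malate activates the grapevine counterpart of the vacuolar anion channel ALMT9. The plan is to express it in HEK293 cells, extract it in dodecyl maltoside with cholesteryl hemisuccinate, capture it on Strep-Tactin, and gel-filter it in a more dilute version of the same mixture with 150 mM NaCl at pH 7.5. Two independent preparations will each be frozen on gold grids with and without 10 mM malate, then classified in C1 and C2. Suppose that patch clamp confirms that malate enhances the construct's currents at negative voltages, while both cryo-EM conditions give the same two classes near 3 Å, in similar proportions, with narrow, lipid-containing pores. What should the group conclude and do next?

Matching structures would show that malate causes no detectable rearrangement in this preparation, which is much less than showing that it activates the channel without one. The currents argue against a defective construct, and two independent preparations make a chance purification failure unlikely. Classification in C1 reduces the concern that symmetry concealed an opening, while 3 Å should reveal substantial helix movement. Too little malate is possible, but 10 mM is a plausible activating concentration.

The larger risk is that both samples are held in nonconducting states by something they share. Patch clamp examines channels in a bilayer at negative voltage, whereas the particles experience no voltage and have been exposed to cholesteryl hemisuccinate since extraction. That sterol analog can stabilize particular conformations and help retain bound lipids, or itself occupy hydrophobic openings. If activation requires lipids to leave the pore, the mixture could prevent the very transition being sought. Diluting it during gel filtration need not release tightly bound molecules, and repeating the preparation would reproduce the bias.

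This explanation is plausible but unproven. The pore lipids could be real gating elements, and missing voltage alone could account for the narrow classes. However, imposing a sustained voltage across vesicles for cryo-EM is a difficult project, while changing detergent is straightforward. Collecting more of the same particles is unlikely to distinguish these possibilities.

The group should report probably nonconducting, lipid-occupied states and leave the activation mechanism open. Next, it should purify the same construct without cholesteryl hemisuccinate from extraction onward, using a mild, sterol-free detergent such as lauryl maltose neopentyl glycol, and repeat the paired grids. A wider class with less pore lipid, enriched by malate, would support activation coupled to lipid displacement. Another unchanged pair would make the missing voltage or bilayer the stronger suspect.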